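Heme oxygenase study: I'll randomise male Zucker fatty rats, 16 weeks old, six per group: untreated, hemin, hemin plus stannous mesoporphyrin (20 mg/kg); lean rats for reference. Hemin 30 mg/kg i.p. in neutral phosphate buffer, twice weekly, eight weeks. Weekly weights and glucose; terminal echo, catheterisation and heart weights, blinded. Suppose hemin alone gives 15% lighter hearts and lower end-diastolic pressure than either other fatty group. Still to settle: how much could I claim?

A fatty rat of roughly 550 g receives about 16 mg of hemin per dose, sixteen times. Untreated rats receive no injections, so the vehicle is one possible contributor. However, 1–2 mL of ordinary phosphate buffer supplies only tens of micromoles of phosphate, against several millimoles eaten daily, and a small fraction of daily water intake. That is far too little to remove 15% of heart mass, roughly 200 mg. The hemin plus inhibitor group also undergoes the injections yet retains heavier hearts, which argues against both vehicle and handling.

Body size could matter more. If hemin alone left rats 10–15% lighter, roughly 60–90 g, much of the cardiac difference might follow from growth or metabolic changes. The weekly weights and glucose will show whether anything that large occurred. Heart weight is best reported both absolutely and against tibia length, since fat distorts body weight ratios.

The inhibitor dose is about 27 µmol/kg against 46 µmol/kg of hemin. Tin mesoporphyrin is a potent competitive inhibitor that persists in tissues, so it is unlikely to be overwhelmed if given on the same schedule. It also inhibits basal HO-1 and HO-2, however, and could worsen the heart independently. To mimic reversal, that harm would have to offset hemin's benefit on both mass and pressure, which is less likely than blockade of a shared pathway, though only an inhibitor-alone group would test it.

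The result would support the claim that hemin lowers cardiac mass and filling pressure in male Zucker fatty rats, probably through heme oxygenase activity. Movement towards lean values, with thinner walls and preserved systolic function on echo, would justify describing it as attenuated hypertrophy with evidence of better diastolic function. It would not establish HO-1 specificity, a direct action on the heart, or regression of existing hypertrophy, which requires baseline imaging.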